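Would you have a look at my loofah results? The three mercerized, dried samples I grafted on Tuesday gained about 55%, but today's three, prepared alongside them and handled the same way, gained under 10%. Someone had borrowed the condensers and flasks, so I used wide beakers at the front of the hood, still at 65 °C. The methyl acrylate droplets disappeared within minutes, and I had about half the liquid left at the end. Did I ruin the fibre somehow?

Your fibre is very probably fine. Most likely the methyl acrylate evaporated before it could graft. It boils at about 80 °C, so it escapes quickly from a wide beaker at 65 °C in the hood draught, which fits the vanishing droplets and lost liquid. The open surface also let in more oxygen, which can inhibit radical grafting.

Get the flasks and condensers back and repeat Tuesday's procedure with fresh initiator solution. With ferrous salt and persulfate under a condenser, you probably don't need nitrogen. If your initiator does need it, purge the liquid and fibre for 15 to 20 minutes before adding the monomer, and then keep only a gentle nitrogen blanket, since bubbling strips monomer too. Work at least 15 cm inside the hood, as the vapour is flammable and harmful. If there are no condensers, wait rather than heating a tightly stoppered flask.

You can probably reuse today's samples. Extract any homopolymer with acetone, rinse with water, dry gently and weigh, then soak them in the reaction water for 24 hours at room temperature, since dried fibre may barely graft until it has swollen again. Calculate the final gain from their original dry weights, and keep them out of your replicate set because they have been treated twice.

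Run one first, beside an unused mercerized piece soaked the same way if you have one. If both approach 55%, the beakers were the problem. If only the reused piece lags, start with fresh fibre, and if both do, check the initiator and monomer.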